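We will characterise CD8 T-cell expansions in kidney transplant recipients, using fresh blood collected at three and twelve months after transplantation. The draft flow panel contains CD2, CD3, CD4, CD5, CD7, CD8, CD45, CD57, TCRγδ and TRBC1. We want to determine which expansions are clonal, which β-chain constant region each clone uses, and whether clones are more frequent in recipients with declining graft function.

Anti-TRBC2 will be added to the TRBC1 tube, and every expansion will be classified using both stains. TRBC1 alone often yields spurious dim subsets, even in benign samples, and scoring these as clones could distort any association with graft function.

Expansions will be gated among CD3+ CD8+ TCRγδ-negative cells by CD57, CD5 and CD7, with both TRBC channels hidden. We will acquire about 100,000 cells and require 200 events per gate. Poor separation in the accompanying normal control will prompt retitration.

The endpoint is the ratio of TRBC2-positive to TRBC1-positive events. We will score values below 0.18 as TRBC1-restricted, values above 5.7 as TRBC2-restricted, and the remainder as polytypic. Populations that stay dim or double-negative will undergo cytoplasmic staining for both isoforms after γδ and NK cells are excluded. Subsets lacking an independent gate will be tabulated separately as indeterminate.

Only expansions with demonstrated restriction will count as clones in the graft-function analysis, and each will be reviewed for size, phenotype and clinical context before receiving a diagnostic label.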